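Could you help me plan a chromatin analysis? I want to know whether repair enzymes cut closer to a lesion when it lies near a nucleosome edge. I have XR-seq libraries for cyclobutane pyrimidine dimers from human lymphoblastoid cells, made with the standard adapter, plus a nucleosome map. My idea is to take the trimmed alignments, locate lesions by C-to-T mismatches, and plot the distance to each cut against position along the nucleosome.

Clean up the 3′ ends before bringing in nucleosomes. In libraries like yours, short reads are followed in the genome by the 3′ adapter's first three bases far too often for chance, probably because mispriming and trimming shorten them. That risks putting cuts too near lesions.

For each alignment, fetch the three reference bases past its 3′ end, on its own strand. Discard the read, whatever its length, if they match the adapter's start, and exclude background sites likewise. The cleanup is substantial, though incomplete. Build your nucleosome profiles from the surviving reads.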